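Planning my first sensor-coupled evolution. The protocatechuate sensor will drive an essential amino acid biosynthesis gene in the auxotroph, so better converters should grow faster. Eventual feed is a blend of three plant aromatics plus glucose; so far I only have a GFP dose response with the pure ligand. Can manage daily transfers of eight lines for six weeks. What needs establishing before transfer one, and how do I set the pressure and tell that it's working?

First establish that growth depends on conversion, because a GFP curve doesn't tell you how much leaky expression will rescue the auxotroph. In minimal medium without the amino acid, measure growth of the actual selection strain across a protocatechuate series, with a supplemented positive control. You want little growth without ligand and a graded response above your current production level. If it grows regardless, weaken the ribosome binding site or add a degradation tag.

Next, test each aromatic and the blend in both that strain and a version lacking conversion. This reveals direct sensor activation, while supplemented cultures reveal toxicity. Check by HPLC that conversion proceeds with glucose present, and whether protocatechuate is consumed, since losing its catabolism is an easy way to raise the signal. Also coculture marked converters and nonconverters for a few transfers. If converters don't gain, product sharing is probably undermining selection, so lower the cell density. Integrate the circuit if you can.

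A feed component that gives no signal alone can still amplify or dampen the response to another through uptake, regulation or physiology. Yours may not, so check with GFP in a converting strain on glucose, comparing no aromatic, each alone, pairs and the blend at unsaturated doses. If mixing raises the signal without raising conversion by HPLC, poor converters could be rescued, so calibrate on the final feed.

Set the pressure so the ancestor grows at roughly a third to half of its supplemented rate. I'd run six selected lines from separate colonies and two supplemented controls on the same feed. Daily 1:100 transfers give about 280 generations in six weeks, but start at 1:20 if cultures can't keep up. Wash the first inoculum to remove amino acid carryover. As growth recovers, lower the aromatic feed stepwise, bearing in mind that this favours scavenging. If you want throughput at high feed, weakening expression of the selection gene is better.

Freeze samples weekly and test each line without aromatics or amino acid. Growth there flags escape, so restart that line from its last clean stock. Success is faster growth that remains aromatic dependent, together with faster conversion per biomass by HPLC. Track all three substrates, as lines may specialise on the easiest. At the end, assay and sequence a few clones per line alongside the ancestor.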